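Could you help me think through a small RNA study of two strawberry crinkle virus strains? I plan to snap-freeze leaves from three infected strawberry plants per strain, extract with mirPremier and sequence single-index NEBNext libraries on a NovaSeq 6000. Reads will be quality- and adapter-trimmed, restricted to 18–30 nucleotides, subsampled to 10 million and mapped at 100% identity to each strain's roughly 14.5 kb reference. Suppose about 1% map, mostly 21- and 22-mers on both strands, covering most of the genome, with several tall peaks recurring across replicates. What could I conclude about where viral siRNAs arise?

The telling detail is that 21- and 22-mers cover most of the genome on both strands. That is the pattern expected when DCL4 and DCL2 cut double-stranded viral RNA, whereas random degradation would give a broad spread of lengths. At 1%, you have about 100,000 viral reads per library, or roughly 150-fold average coverage, which is ample for mapping their distribution.

Could the tall peaks be abundant strawberry small RNAs or contaminants that happen to match? Both strands together offer about 29,000 21-mers out of roughly four trillion possibilities. Even with several million distinct nonviral sequences, you would expect well under one exact chance match at that length. An occasional 18-mer might match, but your signal is mainly longer. Index hopping can occur with single indexes on a NovaSeq, but it typically moves around a percent of reads or less, far too little to create dominant peaks among similarly infected samples. Neither is a plausible explanation for your pattern.

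You could conclude that the siRNAs are virus-derived and arise along essentially the whole genome, from both genomic and antigenomic-sense sequence, with reproducible local hotspots in the recovered population. As in any ligation-based library, peak height reflects capture efficiency and stability as well as production. Plot 5′-end counts by strand and length for each plant, then align the two references to see which genes contain the hotspots and which positions the strains share.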